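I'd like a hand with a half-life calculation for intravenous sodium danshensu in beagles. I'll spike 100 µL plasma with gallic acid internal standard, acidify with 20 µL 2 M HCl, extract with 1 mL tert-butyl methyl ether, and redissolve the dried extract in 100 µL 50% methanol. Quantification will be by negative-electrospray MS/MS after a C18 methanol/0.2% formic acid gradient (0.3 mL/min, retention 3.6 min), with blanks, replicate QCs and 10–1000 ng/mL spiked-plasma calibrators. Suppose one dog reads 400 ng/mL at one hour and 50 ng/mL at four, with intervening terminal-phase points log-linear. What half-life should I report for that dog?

The calculation depends only on the ratio of your two readings, so what matters is whether anything could bias 50 ng/mL differently from 400 ng/mL. Both sit comfortably within your calibration range, and a constant extraction loss would cancel.

One possibility is oxidation, since danshensu is a catechol and gallic acid is also readily oxidised. However, acidification protects both and keeps their carboxyl groups protonated for extraction into the ether. Gallic acid may not track danshensu perfectly through extraction and ionisation, but spiked-plasma calibrators absorb consistent differences, and your QCs should expose a concentration-dependent one. Shifting the half-life by 10% would take roughly a 20% error in the ratio, which is unlikely for promptly handled samples from one dog in a passing run.

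The other question is whether the one-hour sample still includes distribution, which would make the decline look too fast. An appreciable contribution would bend the semilog plot, whereas your intervening points are log-linear across three halvings. A slower phase at later times remains possible, but nothing here suggests one, and stating the fitted interval covers it.

The fall from 400 to 50 ng/mL is eightfold in three hours, so the elimination rate constant is ln(8)/3 = 0.693 per hour, and the half-life is ln(2)/0.693 = 1.0 hour. Report a terminal half-life of 1.0 hour, estimated over 1–4 hours. Regression through all the terminal points should give essentially the same value.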